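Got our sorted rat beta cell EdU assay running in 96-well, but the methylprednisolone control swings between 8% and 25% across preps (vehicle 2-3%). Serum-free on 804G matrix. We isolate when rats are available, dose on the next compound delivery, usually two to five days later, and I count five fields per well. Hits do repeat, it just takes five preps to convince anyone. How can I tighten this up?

My best bet is the variable wait before dosing. These cells respond to steroid started by day 3 but can lose the response by day 6, so your later starts may be catching the decline, though days 4 and 5 are uncertain. Check by plotting your existing controls against culture age at first dose.

- Dose at a fixed time, ideally the day after plating, with a fixed EdU window starting at least two days later. Freeze single-use DMSO aliquots so deliveries don't set the schedule. To confirm, split one prep and start dosing on days 1, 3 and 5, with equal exposure and age-matched vehicle wells.
- Image whole wells and count automatically, aiming for 1,000 or more beta cells per well, because five fields sample patchy labeling poorly.
- Standardize rat age, seeding density, glucose (about 10 mM) and 804G batch.

Run four to six wells of each control per plate, and express hits as a percentage of the vehicle-to-steroid window, which helps even if some prep variation remains.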